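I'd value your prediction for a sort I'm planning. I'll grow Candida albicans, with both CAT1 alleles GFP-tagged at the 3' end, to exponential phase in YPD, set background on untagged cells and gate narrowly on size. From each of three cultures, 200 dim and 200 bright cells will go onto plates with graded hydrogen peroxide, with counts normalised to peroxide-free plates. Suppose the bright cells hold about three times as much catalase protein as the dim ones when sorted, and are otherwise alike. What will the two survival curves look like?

What I would be counting is whether each isolated cell survives its early exposure to peroxide well enough to found a colony. Catalase already present at plating should matter, because it lowers internal peroxide while the cell mounts its stress response. If it made no difference, the normalised curves would overlap. With so few cells on a plate, protection by neighbours should be negligible.

I do wonder whether GFP impairs the enzyme, since catalase must bind haem and form tetramers, and there is no untagged copy here. But both fractions carry the same fusion. A partial loss of activity would move both curves towards lower doses while leaving the bright cells with roughly three times the activity. Erasing the difference would take a nearly inactive fusion, which is possible but not what I would expect from a terminal GFP tag. Plating the untagged parent alongside unsorted tagged cells would show any large impairment.

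Could induction after plating hide the difference? Dim cells will make more catalase in response to peroxide, but this takes tens of minutes, whereas peroxide enters almost immediately. Catching up should help at mild doses, where most cells survive anyway, and much less near the lethal threshold, where damage hampers the response itself. It should narrow the gap without closing it.

I therefore expect two falling, roughly sigmoidal curves, with the bright curve shifted towards higher peroxide. Both will start at 100% and stay close at low doses, separate most clearly at intermediate doses as the dim cells fail first, and meet near zero at high doses. The dose giving half survival should be higher for bright cells, though probably by less than threefold, because other peroxidases and induced defences contribute in both groups. I would use fresh plates with closely spaced concentrations around the drop, so that a modest shift is not missed.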